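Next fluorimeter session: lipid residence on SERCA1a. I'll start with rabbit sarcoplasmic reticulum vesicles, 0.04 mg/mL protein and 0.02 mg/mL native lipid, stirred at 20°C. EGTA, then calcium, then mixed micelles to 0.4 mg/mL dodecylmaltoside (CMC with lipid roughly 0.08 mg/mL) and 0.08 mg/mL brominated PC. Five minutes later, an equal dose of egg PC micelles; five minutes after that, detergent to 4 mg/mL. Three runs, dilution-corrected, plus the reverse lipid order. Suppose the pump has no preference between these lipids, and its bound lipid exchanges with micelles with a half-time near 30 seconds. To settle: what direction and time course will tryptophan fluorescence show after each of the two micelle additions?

I picture the pump first in its native membrane, where EGTA removes calcium and slightly lowers its fluorescence, and calcium restores it. Then detergent and brominated lipid arrive together.

Could I be watching the vesicles dissolve instead of lipid exchanging? About 0.32 mg/mL detergent is available above the CMC for 0.10 mg/mL total lipid, roughly five or six detergent molecules per lipid. That should be enough for solubilization, and these dilute, protein-rich membranes should break up much more readily than pure liposomes, probably within seconds. Breakup would have to last tens of seconds to dominate the trace, so I expect it to affect only the beginning. A light-scattering trace would show which early points to omit.

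Does the pump then survive ten minutes in detergent? It is vulnerable when calcium-free or stripped of lipid, but here it has calcium, added phospholipid and a mild temperature. Inactivation should be slow relative to exchange, and strong delipidation comes only with the final detergent addition.

Meanwhile, its neighbours change. Brominated PC makes up about 80% of the lipid by mass after the first addition and about 44% after the second. Each five-minute wait allows ten half-times, so the pump's surface equilibrates with each mixture.

After the brominated micelles, I therefore expect a small, quick solubilization step followed by a roughly exponential fall, with a half-time near 30 seconds, levelling off in two to three minutes. After the egg PC micelles, fluorescence should rise with about the same half-time as brominated neighbours are replaced. Recovery will be partial, roughly a third to a half of the quenched signal, because the quencher remains in the shared pool. In reverse order, egg PC should cause little slow change, and brominated PC should then lower the signal to the same final plateau.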